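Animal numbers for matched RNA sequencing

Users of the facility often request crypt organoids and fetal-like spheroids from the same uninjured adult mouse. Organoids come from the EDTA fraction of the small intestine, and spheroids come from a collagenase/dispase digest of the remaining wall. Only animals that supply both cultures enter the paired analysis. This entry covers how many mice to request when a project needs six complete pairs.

Most people would embed both fractions in domes and order extra animals to cover failures. That means roughly eighteen mice, since only about a third yield spheroids that way. Change the seeding before setting the number.

1. Set 150–200 µL Matrigel per well of a 24-well plate to provide a surface.
2. Add washed digest in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium and incubate for one hour at 37°C. This attachment makes the difference, and gel-suspended cells miss it even over an underlay.
3. Remove the liquid gently, to retain attached cells, and cover with 100–150 µL Matrigel. Once it sets, add 500 µL ENR with 10 µM Y-27632.
4. Change to basal medium after 48 hours, because spheroids deteriorate in ENR. Keep crypt organoids in ordinary domes with ENR, as they need R-spondin.
5. Pilot a few mice with digests split between formats, because the evidence comes from one laboratory.
6. If the pilot agrees, request six mice plus a small reserve, since most or all should yield. Investigate attachment before replacing any failures.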